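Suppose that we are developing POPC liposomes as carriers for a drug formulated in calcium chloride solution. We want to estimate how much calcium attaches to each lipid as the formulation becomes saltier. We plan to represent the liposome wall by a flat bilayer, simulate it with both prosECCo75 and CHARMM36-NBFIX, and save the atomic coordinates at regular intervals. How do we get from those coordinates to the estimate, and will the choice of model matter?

Start with how a density profile is made. Each frame supplies three coordinates per ion. The profile keeps only the height z and discards the distances to lipid atoms. It is therefore a sum:

ρ(z) = ρ_contact(z) + ρ_noncontact(z).

Direct binding depends on the first term alone, and knowing a sum does not fix its parts. On POPC this matters greatly: the two models give similar Ca²⁺ profiles, yet NBFIX binds far fewer ions. The algebra shows that this is possible, although the physical reason remains an open question. We must recover the discarded distances.

First, define contact. Ions touching an oxygen form the first peak of the calcium–oxygen radial distribution function. The minimum after that peak, at 0.325 nm, supplies the boundary.

Second, for each ion i in frame t, find the distance dᵢ(t) to the nearest phosphate or carbonyl oxygen, allowing for periodic boundaries. Then

N(t) = number of ions with dᵢ(t) ≤ 0.325 nm.

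Using the nearest oxygen ensures that an ion bridging several lipids counts once.

Third, average over time. This represents equilibrium only if ions repeatedly attach and leave, so confirm that they do. Both models show such exchange on POPC.

Fourth, remove the dependence on patch size:

θ = ⟨N⟩/L,

where L is the number of lipids, and both N and L cover the two leaflets.

Fifth, find the concentration in equilibrium with that coverage. Binding removes ions from solution, so the amount of salt added is an unreliable guide. Take the calcium density far from the membrane, in ions per nm³, and divide by 0.6022 to obtain c in mol/L.

Finally, repeat at each salt level and plot θ against c. Expect prosECCo75 to lie slightly below the experimental isotherm and NBFIX further below. For these liposomes, take the estimate from the prosECCo75 contact curve.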